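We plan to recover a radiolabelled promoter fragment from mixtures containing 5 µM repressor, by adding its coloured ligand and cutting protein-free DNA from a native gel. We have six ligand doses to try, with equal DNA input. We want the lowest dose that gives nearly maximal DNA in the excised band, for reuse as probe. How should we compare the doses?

A coloured ligand might raise fears of quenching, but you are detecting radioactivity.

Your readout does lump several processes together, which exaggerates whichever one gets the credit. Calipers on a mouse's cheek similarly count muscle as tumor. In a gel shift, a ligand can increase free probe by preventing precipitation, and calling that release overstates the loss of affinity.

That may well happen in your tubes. However, it misleads only someone who wants to know why the DNA is free. You want the DNA itself, and either route delivers it to the band you will cut.

Simply run the six doses beside a DNA-only lane and quantify the free band by phosphorimaging. Plot its share of the input against dose, and choose the lowest dose on the plateau.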